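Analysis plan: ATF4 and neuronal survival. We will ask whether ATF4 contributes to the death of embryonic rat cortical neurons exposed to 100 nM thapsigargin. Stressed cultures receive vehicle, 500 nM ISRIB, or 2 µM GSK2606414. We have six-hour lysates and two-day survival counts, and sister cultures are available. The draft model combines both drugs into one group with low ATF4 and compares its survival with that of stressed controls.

Pooling could misclassify the ISRIB cultures. Both drugs partly restore neuronal translation, but ISRIB can leave ATF4 nearly intact, whereas PERK inhibition suppresses it. We will therefore analyze the arms separately. Because evidence is limited and mixed, we will first measure nuclear ATF4 and homopropargylglycine incorporation in MAP2-positive cells, expressing each reversal as (stress − stress with drug)/(stress − vehicle). If ISRIB reverses only translational repression, its survival effect cannot be attributed to ATF4 loss. Any causal claim will require manipulating ATF4 directly.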